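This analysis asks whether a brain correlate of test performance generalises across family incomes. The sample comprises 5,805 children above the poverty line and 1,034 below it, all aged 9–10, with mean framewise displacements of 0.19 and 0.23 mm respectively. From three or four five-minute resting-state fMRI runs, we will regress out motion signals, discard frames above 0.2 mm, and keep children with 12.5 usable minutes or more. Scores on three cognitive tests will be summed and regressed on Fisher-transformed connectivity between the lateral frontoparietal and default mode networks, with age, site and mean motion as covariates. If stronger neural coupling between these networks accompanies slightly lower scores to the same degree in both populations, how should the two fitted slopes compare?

My first concern is that the children below the poverty line move more. Motion that survives cleaning can shift connectivity estimates, and restless children may also score lower, so an artefact could add to one slope more than the other. However, a simple offset in connectivity between groups would move only the intercept. To change the slope, the artefact must track scores within a group after motion regression, censoring at 0.2 mm and adjustment for mean motion. Some may remain, but the groups differ by only 0.04 mm before censoring, so I expect most of it to be shared.

I also wonder about attenuation, since more motion leaves fewer frames, and noisier connectivity flattens a slope. But every retained child contributes between 12.5 and 20 minutes. If the group averages differed by a minute or so, reliability would differ by roughly a few percent. Halving one slope would require halving its reliability, which is implausible within that window. Both slopes will be flattened relative to the true neural relationship, but by similar amounts.

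Against these small biases I have to set sampling error. With similar variances, the smaller group's standard error will be about 2.4 times as large, the square root of 5,805/1,034, or somewhat more if exclusions hit it harder.

So I expect two slightly negative slopes that agree within sampling error. The below-poverty estimate will be less precise and could miss significance, or even cross zero by chance, so I would compare them through the income-by-connectivity interaction and its confidence interval.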